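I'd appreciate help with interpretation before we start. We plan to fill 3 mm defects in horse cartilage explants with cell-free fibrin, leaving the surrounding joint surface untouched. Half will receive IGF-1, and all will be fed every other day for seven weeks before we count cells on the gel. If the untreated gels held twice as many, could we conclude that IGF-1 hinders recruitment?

Your two groups may end up differing in the state of the tissue that supplies the cells. When a measure responds to a background trait as well as the intended one, the group richer in that trait gets credited with something it may lack. Healthy African green monkeys, for example, can look as though their guts leak when judged by macaque standards for bacterial staining. Their lining is intact, and they possibly just hold more bacterial material locally.

For you, the background trait would be surface erosion. Bovine cartilage cultured for weeks can lose its outermost layer, and cells reaching an implant seem to come largely from there. If IGF-1 preserves that layer, your controls could win by falling apart, and you would reject a useful factor. Findings vary among labs, so treat this as a possibility to check in horse tissue.

The counts alone wouldn't support your conclusion. Fix some explants fresh, then score erosion and gel cells together, blind, in every vertical section. Grade the whole articular surface from 0 for smooth to 3 for complete loss. Don't substitute proteoglycan staining, which can stay strong while the surface peels. If treated explants have fewer cells and smoother surfaces, report probable protection, with attraction still an open question.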